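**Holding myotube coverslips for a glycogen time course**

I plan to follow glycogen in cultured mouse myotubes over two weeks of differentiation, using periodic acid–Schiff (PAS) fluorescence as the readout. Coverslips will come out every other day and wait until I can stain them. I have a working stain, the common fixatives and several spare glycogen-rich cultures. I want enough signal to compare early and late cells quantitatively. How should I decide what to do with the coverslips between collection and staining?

**Best answer:** Compare preservation methods on your spare cells first, then use just one for the whole experiment.

The standard suggestion is alcohol, because glycogen can dissolve out into water. That concern is relevant to your cells, but alcohol does not guarantee the brightest PAS signal from every storage polysaccharide. Purified Toxoplasma cysts from mouse brain fluoresce less after being fixed and kept in −20 °C methanol than after paraformaldehyde and cold buffer, though both show the rise and fall during infection. Those cysts store insoluble amylopectin, and the effect isn't established for soluble glycogen, so check before borrowing either procedure.

1. Take replicate coverslips from a single glycogen-rich batch, all on the same day. Using different differentiation days would confuse preservation with biology.
2. Put half into methanol at −20 °C for both fixation and storage.
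3. Treat the others with 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes, and move them to PBS at 4 °C.
4. Leave both sets for an identical period. Make it as long as your real samples will wait, since prolonged storage in PBS cannot be taken as safe either.
5. Run all the coverslips through your PAS stain together.
6. Choose an exposure at which nothing saturates, and use it for every image.
7. Work out mean cell intensity for each coverslip. Compare the difference between methods with the spread among coverslips treated alike.

Above all, avoid changing methods once collection is under way or pooling values from both. If one stains more faintly, its pixels fall into lower intensity classes, and the switch could be mistaken for myotubes building up or spending their glycogen.

If the difference exceeds the replicate spread, adopt the method with the stronger signal. If it doesn't, pick the more convenient one and stay with it to the last coverslip.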